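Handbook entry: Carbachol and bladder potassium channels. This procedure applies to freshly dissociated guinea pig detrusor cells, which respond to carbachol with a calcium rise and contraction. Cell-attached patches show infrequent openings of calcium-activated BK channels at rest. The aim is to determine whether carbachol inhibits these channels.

1. Keep 1.8 mM CaCl2 in the bath and avoid chelators, because the inhibitory pathway may need calcium.
2. Apply 1 µM ionomycin first and record a steady plateau. High calcium supplies openings to inhibit.
3. Add carbachol, maintaining ionomycin. Given alone, carbachol raises calcium, which stimulates BK channels and can conceal inhibition.
4. Report 1 − NPo(carbachol plus ionomycin)/NPo(ionomycin), where NPo is the average open-channel count. This measures inhibition at imposed high calcium only.
5. Validate the procedure for detrusor by excluding further calcium rises with imaging and rundown with vehicle controls.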